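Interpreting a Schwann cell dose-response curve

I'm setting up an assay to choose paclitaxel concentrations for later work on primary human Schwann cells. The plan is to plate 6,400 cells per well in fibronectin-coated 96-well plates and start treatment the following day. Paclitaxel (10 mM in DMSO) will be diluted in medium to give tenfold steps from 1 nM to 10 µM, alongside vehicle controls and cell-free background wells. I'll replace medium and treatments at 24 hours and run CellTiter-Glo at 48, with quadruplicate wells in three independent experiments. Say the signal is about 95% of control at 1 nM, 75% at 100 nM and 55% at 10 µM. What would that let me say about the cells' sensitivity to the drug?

Solvent toxicity could in principle inflate the drug's apparent effect. However, 10 µM from a 10 mM stock gives only 0.1% DMSO, which cultured cells generally tolerate for 48 hours. Direct dilution gives just 0.001% at 100 nM, where the signal has already fallen by a quarter. DMSO is very unlikely to explain losses of this size, and a vehicle control matched to the top dose accounts for any small contribution.

The meaning of the signal matters more. CellTiter-Glo measures total ATP, and paclitaxel arrests division. If controls roughly doubled during treatment, arrest alone could give a signal near 50%, whereas in barely dividing cultures the same value would imply cell loss or less ATP per cell. A reading at the start of treatment and a death stain would distinguish these.

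The results would show a real but shallow, partial response, with little effect at 1 nM, a moderate effect by 100 nM and a 45% reduction at 10 µM. Half-inhibition relative to control was not reached, so it should be reported as above 10 µM at 48 hours, without implying that 45% of cells died. Concentrations of about 10 to 100 nM are reasonable for modest effects in later work, with 1 to 10 µM as a strong exposure.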